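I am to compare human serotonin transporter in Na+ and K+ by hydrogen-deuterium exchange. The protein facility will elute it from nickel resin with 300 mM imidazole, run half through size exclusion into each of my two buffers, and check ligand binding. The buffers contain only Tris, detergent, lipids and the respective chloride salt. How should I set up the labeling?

Both samples descend from one eluate, so I should ask what comes along with the protein. An additive present on both sides can still distort a difference if only one state responds to it. Imidazole does that to this transporter, for reasons unknown: it raises uptake in K+, including in transmembrane helices 10 and 12, but hardly at all in Na+. Potassium then gets credit for extra flexibility.

For that to happen, though, imidazole has to reach the samples. Size exclusion separates a detergent-bound transporter thoroughly from such a small molecule, and neither running buffer contains any. My stocks will arrive already exchanged, so further cleanup or add-back controls would serve no purpose.

Ordinary dilution will do. I will match the protein concentrations, dilute each stock tenfold into the deuterated version of its own buffer at the same temperature and pD, and quench triplicates at each time. Then I will judge the differences against my replicate error.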